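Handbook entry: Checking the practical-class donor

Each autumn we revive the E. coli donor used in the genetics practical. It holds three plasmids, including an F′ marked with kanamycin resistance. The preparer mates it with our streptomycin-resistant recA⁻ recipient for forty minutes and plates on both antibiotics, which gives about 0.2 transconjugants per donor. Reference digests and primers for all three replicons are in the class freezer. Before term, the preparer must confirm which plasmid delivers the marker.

1. Check the frequency first. Near 10^-7 or below, recipients may yield different rearranged products. Labs disagree about this, so test it in such cases with several recipients, then re-mate products from one host.
2. At our 0.2 per donor, keep the single recipient. An F′ transfers itself efficiently, and rare rearrangements cannot account for that yield.
3. Type about ten colonies for the marker and all replicons, since other plasmids sometimes travel along.
4. Compare representative digests with the reference to confirm that the F′ arrived unchanged, then release the stock.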